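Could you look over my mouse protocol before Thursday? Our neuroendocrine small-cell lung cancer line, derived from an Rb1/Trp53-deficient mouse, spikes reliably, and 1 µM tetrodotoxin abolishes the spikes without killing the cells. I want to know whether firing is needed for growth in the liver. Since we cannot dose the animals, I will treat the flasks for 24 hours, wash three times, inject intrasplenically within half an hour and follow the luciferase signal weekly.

Change the design so that inhibition continues inside the mouse. Cells silenced for a day can rebound after washing and produce more liver tumour than controls, making firing look protective. Injecting quickly probably just moves that rebound into the animal.

Express the chloride channel PSAM4-GlyR and confirm by patching that its ligand, uPSEM817, stops spiking, since this depends on the chloride gradient. Use four groups: cells with or without the channel, each given ligand or vehicle. Dose at 0.3 mg/kg intraperitoneally, five days a week, from day three for outgrowth or from injection for seeding. Tighten the schedule if activity overshoots on withdrawal.

Meanwhile, compare colony formation under vehicle, continuous tetrodotoxin and your washout protocol, including a non-excitable line. Blot for phospho-CREB before, during and repeatedly after block. A surge after washing, with extra colonies, points to stimulation.

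Slower growth confined to the channel-plus-ligand group would show that firing promotes it. The animal evidence is thin and rebound firing is inferred, so size your cohort from a pilot.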